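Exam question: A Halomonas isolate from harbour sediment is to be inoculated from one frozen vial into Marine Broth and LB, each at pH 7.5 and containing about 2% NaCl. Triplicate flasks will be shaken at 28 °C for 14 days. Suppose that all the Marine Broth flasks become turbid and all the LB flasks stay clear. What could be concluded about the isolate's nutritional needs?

Model answer: A dead inoculum is excluded, because cells from the same vial grow in Marine Broth.

However, the design holds one factor constant while replacing its whole background. This eliminates that factor as an explanation only if the organism's need for it also stays constant. For Halomonas, the NaCl requirement depends on the base medium and is often higher in LB, by an unknown mechanism. Thus 2% could be sufficient in one set of flasks and insufficient in the other, and the isolate could be wrongly described as dependent on marine minerals.

The result shows only that this LB at 2% NaCl does not support growth. It establishes no missing nutrient, since extra NaCl alone overcomes about three quarters of such failures. The next test is LB containing 80 g total NaCl per litre, without supplements, with the same control and incubation period. Growth that persists on subculture would show that LB supplies the necessary nutrients. If that also fails, the isolate should stay in Marine Broth while components such as magnesium are tested, and a requirement should be claimed only for one whose addition restores growth.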